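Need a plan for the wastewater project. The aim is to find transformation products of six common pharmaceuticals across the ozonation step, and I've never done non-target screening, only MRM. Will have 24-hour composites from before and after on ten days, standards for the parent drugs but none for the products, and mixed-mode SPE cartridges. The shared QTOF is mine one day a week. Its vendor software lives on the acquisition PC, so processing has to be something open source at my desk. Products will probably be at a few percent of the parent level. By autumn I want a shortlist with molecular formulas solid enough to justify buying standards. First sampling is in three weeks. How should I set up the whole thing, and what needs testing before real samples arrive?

I'd make the products yourself first, then look for them in the wastewater. Ozonate each parent separately at about 1 to 5 mg/L in pH 7 to 8 buffer, using ozone to drug molar ratios of roughly 0, 0.5, 1, 2 and 5. That gives you retention times and spectra at easy concentrations. If the plant or a neighboring lab can't supply ozone, rely on a suspect list from published ozonation studies and NORMAN, including oxygen additions and dealkylations.

Collect composites offset by the contact time, with field blanks and ozone doses recorded. Filter, add labeled parents, and extract about 500 mL to 0.5 mL within 48 hours. Freeze the extracts and run all twenty together in randomized order, one polarity per instrument day, with a pooled QC every five or six injections. Start with C18, a 20 minute water and methanol gradient with 0.1% formic acid, and data-dependent MS/MS with an inclusion list.

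Convert to mzML with MSConvert and process in patRoon, an open source R package built for this work. Keep features at least five times above blanks and at least three times higher after ozone on most days, exempting matches to your bench products from the second rule.

Use week one to check mass accuracy (under 5 ppm) and get a file through patRoon, and week two for the bench ozonation. In week three, rehearse on grab effluent spiked with those mixtures, before and after SPE, to separate recovery from suppression. Keep the flow-through, since polar products may escape. The crucial test is whether the workflow finds parents spiked into effluent at 1 to 2% of their usual level, with labeled versions standing in where background interferes. If the spikes or their adducts show in the raw data but aren't picked, lower the peak picker's intensity cutoff. With XCMS as the picker, try prefilter = c(0, 0), since the default can discard weak ions on instruments that report low counts, such as a TripleTOF. If the raw signal itself is too weak, enrich more, or move the bench products onto MRM.

Buy standards where mass, isotope pattern and fragments support one formula, ideally with a bench match. Reserve a day for targeted MS/MS, and check supplier lead times early.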